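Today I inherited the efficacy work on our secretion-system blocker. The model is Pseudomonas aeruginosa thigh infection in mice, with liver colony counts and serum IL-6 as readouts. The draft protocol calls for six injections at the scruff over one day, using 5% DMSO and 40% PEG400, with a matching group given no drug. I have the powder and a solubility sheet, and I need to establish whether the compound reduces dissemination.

My counts and cytokines will reflect everything in the syringe. PEG400 inhibits Pseudomonas at this strength, and the blend can reduce organ burden and inflammation from a remote injection. Subtracting a matched control won't restore an effect it has already hidden.

So inactivity comes first, and I'll try 10–20% w/v aqueous hydroxypropyl-β-cyclodextrin instead. The animal evidence is narrow and doesn't clear cyclodextrin either. I'll run growth curves, then dose infected mice identically with vehicle or saline. Any gap must be small against the benefit I expect. Both groups stay in the final experiment.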